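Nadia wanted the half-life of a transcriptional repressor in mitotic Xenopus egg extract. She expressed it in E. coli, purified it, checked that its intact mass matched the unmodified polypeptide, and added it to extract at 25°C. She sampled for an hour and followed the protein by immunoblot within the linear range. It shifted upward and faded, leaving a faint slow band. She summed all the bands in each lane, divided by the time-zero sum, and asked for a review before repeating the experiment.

Her approach is sound. A leftover slow band deserves suspicion when the substrate was translated in reticulocyte lysate, whose kinases can phosphorylate it in advance and hasten its conversion to a hyperphosphorylated form that escapes degradation. That situation calls for a parallel portion treated with bead-bound phosphatase. Nadia's protein never met lysate, and its mass shows that it entered the assay unmodified, so there are no phosphates to remove. She should keep adding it directly, repeat the time course in independent extracts, and report the half-life along with the final level.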